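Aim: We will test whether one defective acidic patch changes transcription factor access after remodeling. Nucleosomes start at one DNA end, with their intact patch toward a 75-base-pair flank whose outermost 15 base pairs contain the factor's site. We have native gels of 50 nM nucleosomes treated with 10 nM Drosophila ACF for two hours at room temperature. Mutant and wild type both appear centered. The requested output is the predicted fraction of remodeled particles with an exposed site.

Exposure will be calculated only after the final positions are established. ISWI travels toward the intact patch, so the centered mutant is probably an intermediate that will later cover the site. With ACF scarcer than nucleosomes, this may take days. Using the existing gels could wrongly predict equal access.

**Sampling.** We will collect aliquots at 0, 1, 4, 16 and 60 minutes, then 4, 17, 48 and 90 hours. A parallel 125 nM ACF reaction will add 15- and 30-second points. Wild-type and no-ATP controls will run throughout. Because the expected timing is only qualitative, a pilot may justify shortening it.

**Acceptance.** Lane fractions must agree between late samples several-fold apart and resemble those with excess ACF. Stalled aliquots will receive fresh ATP or enzyme separately. Continuing change will be reported as a direction, without a final exposure estimate.

**Calculation.** Histone-DNA cross-linking will distinguish the two ends, which comigrate but predict opposite exposure. We will divide nucleosomes with uncovered sites by all intact nucleosomes, reporting free DNA and hexasomes separately.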